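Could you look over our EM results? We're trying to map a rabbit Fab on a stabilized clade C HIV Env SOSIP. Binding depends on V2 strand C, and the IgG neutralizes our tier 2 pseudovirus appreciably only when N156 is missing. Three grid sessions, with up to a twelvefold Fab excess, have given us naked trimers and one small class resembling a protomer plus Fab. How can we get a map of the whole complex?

I would change the antigen. Your N156 result suggests that the Fab needs occluded-open Env, with its protomers turned outward but still associated. Extra Fab does little against a firmly closed apex, and that small class doesn't prove that binding splits trimers.

Reconstruct the class and dock it into closed and occluded-open models, looking for clashes confined to the closed one. Then put N156Q into your SOSIP, leaving N160 and the stabilizing mutations alone. Losing this glycan loosens the apex and may make whole complexes easy to find.

Don't assume PGT145 purification will work, as some N156 mutants are poorly recognized and include more non-native particles. Check binding, and fall back on 2G12 if needed and if it binds. After size exclusion, make sure by EM that the trimers are intact.

Incubate 10 µg with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes with 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Include parent-plus-Fab and mutant-only grids. Experience with this is limited, so keep a second strain in reserve.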